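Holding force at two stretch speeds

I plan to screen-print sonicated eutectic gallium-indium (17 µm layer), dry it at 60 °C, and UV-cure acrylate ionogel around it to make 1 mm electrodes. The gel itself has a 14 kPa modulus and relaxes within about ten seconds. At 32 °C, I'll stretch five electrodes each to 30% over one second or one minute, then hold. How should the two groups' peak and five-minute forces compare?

Ramp-and-hold analysis was developed on uniform viscoelastic solids. It assumes that stretching leaves their structure intact, so they eventually forget how quickly they were loaded. Your cured gel plausibly qualifies, but the printed layer is a bed of oxide-coated droplets that can slip, rupture and merge irreversibly.

That layer could carry appreciable load despite its thinness. The gel supports roughly 4 N per metre of width at 30% strain, and a layer resisting with only 0.1 MPa would add about 2 N/m. To change your comparison, however, the two speeds would have to leave substantially different amounts of damage. The bonded layer undergoes the same overall extension in both groups, oxide rupture depends mainly on deformation, and the metal is liquid at 32 °C, with negligible viscous resistance at either speed. Higher transient gel stress might break some extra shells, but I would expect a largely shared force contribution and a small difference between groups.

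The gel should therefore set the rate dependence. Taking ten seconds as a rough single relaxation time, about 95% of its relaxable stress survives the one-second ramp, against about 17% for the one-minute ramp. Five minutes then allows around thirty relaxation times.

Expect a clearly higher peak after the one-second stretch, followed by a larger decay, and approximately equal five-minute forces in the two groups. The peak ratio depends on how much of the total load can relax, and the common plateau may lie above that of bare gel. Use previously unstretched electrodes, since the first pull alters the printed layer.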